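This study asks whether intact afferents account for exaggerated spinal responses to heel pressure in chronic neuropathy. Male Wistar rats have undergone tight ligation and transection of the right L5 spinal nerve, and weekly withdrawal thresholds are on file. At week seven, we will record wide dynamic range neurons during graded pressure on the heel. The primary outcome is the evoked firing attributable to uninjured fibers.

Heel responses will initially be classed as being of undetermined origin. By week seven, L5 axons may have bypassed the suture and reinnervated the skin, so counting all firing as spared input could inflate the outcome.

The primary analysis will use responses obtained after renewed L5 transection. Under a dissecting microscope, we will examine the ligature's ventral surface for translucent or white regrowth, whether or not the knot has held. After recording a baseline pressure series, we will cut the freed stump and all new tissue at the original injury site, then repeat the series.

Inclusion will require confirmed disconnection. As the final procedure, we will stimulate the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick, covering most of the root. Any conducted response will mean that isolation failed.

Both pressure series will be reported. Their difference will not be equated with L5 skin input, because cutting can also silence spontaneous L5 firing and change spinal excitability. Withdrawal thresholds from week three onward will be described as potentially involving both populations.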